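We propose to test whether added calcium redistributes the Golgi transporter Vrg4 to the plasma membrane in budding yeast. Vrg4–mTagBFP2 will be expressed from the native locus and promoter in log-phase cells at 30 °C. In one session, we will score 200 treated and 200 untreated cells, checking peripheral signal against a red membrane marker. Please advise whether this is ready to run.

Most reviewers would ask about overexpression, but the native locus and promoter deal with that.

My concern is that a single tagged form supplies all the evidence. Adding bulk or a new surface to a molecule can change what it associates with, however normal its abundance. Biochemists meet this when attaching a dye makes a soluble peptide insoluble, for reasons unknown, even though the dye sits away from the part that binds.

Here the addition is mTagBFP2, which has its own unexplained habit. Many of its fusions to internal yeast proteins also appear at the plasma membrane, and one construct can do so in one experiment but not the next. The evidence is qualitative, so I cannot give odds. Still, your session could suggest a calcium-driven trafficking route that does not exist.

The plan needs revising, because a ring can overlap the membrane marker perfectly and still be an artifact. Counting more cells will not help, nor will moving the tag to the other end. Please add Vrg4–GFP with matching promoter, linker, terminus and copy number. Image the two strains side by side, with and without calcium, on at least three separate days, and report the proportion with rings for each. Claim redistribution only if GFP also follows calcium reproducibly.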